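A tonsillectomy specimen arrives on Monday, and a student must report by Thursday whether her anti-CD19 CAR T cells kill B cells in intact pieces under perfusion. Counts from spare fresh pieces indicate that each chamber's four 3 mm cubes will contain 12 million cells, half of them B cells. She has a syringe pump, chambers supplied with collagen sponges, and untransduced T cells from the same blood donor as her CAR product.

**1. What should hold the cubes, and why?**

She should embed them in 300 µL of 0.5% agarose at 40 °C and let it set, omitting the sponges. A sponge sandwich allows lymphocytes to escape and leaves the tissue less viable. The gel goes between the adaptors in 10 mL of medium, with alternating 3 mL strokes at 1 mL/min, five seconds apart.

**2. How does she deliver a 1:1 dose?**

The dose is 12 million × 0.50, or 6 million CFSE-labeled T cells. She adds them to the medium on Tuesday, leaving the tissue embedded. Although pore size would seem to forbid it, a small number reach the tissue and can deplete B cells by Thursday.

**3. What would make her answer convincing?**

Annexin V/DAPI cytometry on two cubes should show fewer live B cells than in matched tissue given untransduced cells. Sections of the remaining two should show labeled cells inside. Tonsil survives less well than lymph node, and the method has limited validation, so she should also express viability relative to Monday's fresh pieces.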